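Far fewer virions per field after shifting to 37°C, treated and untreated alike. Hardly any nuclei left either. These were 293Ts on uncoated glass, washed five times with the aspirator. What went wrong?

You most likely washed the cells off, and the virions went with them. 293Ts grip bare glass poorly, especially after chilling, and losing nuclei in both groups points to handling.

Coat the glass with 0.1 mg/mL poly-D-lysine for an hour, rinse well, and seed 24 to 48 hours ahead. Cut to two or three washes by hand pipette, running PBS with calcium and magnesium down the wall and never letting the glass dry. Fix by adding an equal volume of 8% paraformaldehyde directly to the medium.

Check a spare well by brightfield after each step to see when cells leave. If they still lift, try fibronectin or a more adherent permissive line. Repeat the treatment comparison and count virions per cell, since the remaining cells may be unrepresentative.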